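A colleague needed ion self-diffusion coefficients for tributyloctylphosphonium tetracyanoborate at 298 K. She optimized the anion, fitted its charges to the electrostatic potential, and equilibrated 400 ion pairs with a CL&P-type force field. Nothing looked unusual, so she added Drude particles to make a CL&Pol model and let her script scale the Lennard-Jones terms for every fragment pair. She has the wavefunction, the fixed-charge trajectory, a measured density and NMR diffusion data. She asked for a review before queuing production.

Replace the anion charges with atomic dipole moment corrected Hirshfeld (ADCH) charges before running anything else. Potential-fitted CHELPG charges can make tetracyanoborate aggregate once it is polarizable, leaving both ions diffusing roughly four to seven times too slowly. Her uneventful fixed-charge run cannot rule that out. The cause is unproven, but the fit may poorly constrain the buried boron and carbons, with induced dipoles amplifying the errors.

She should rebuild the model as follows.

1. Load the wavefunction into Multiwfn and run the ADCH analysis. It partitions the electron density into Hirshfeld charges, then replaces each atomic dipole with nearby correction charges that sum to zero and reproduce that dipole. Keep the corrected values.
2. Average the four carbons and the four nitrogens, and enforce q_B + 4q_C + 4q_N = −1 without charge scaling.
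3. Put these values in the topology before adding Drude particles, so that each core and its Drude sum to the ADCH charge.
4. Scale Lennard-Jones well depths for cation–anion pairs only, and read the generated coefficients to confirm it. Her present script also scales like-ion pairs. With ADCH charges, she should expect that to give too low a density and diffusion about ten to twenty times too fast.
5. Run a pilot and compare its anion–anion radial distribution function with the fixed-charge one, looking for increased close contacts. Compare both density and diffusion with her measurements.

Clustering with slow diffusion calls for a rerun in which only the anion charges change. Low density with fast diffusion calls for another look at the scaling first.

Support for this recipe is limited to a couple of phosphonium tetracyanoborates at 298 K, so I would approve production only after her own pilot passes these checks.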